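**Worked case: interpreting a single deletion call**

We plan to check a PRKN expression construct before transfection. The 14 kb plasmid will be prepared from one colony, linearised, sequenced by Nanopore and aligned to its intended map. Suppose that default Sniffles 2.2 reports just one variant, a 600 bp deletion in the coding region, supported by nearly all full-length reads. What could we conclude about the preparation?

A lone call invites the question of what the software discarded. Whenever candidates must satisfy a fixed criterion, real ones that fit it badly can vanish together. In human genomes, Sniffles can report one PRKN deletion yet reject a larger one on the other chromosome, because uneven coverage makes the drop in depth look too shallow. A person with two damaged copies then appears to be a carrier.

That rejection requires an event longer than 50 kb, since only those face the depth test. No deletion from a 14 kb plasmid can be that long, and the full-length reads show the construct from end to end.

The ordinary reading therefore stands. The preparation consists mainly of plasmid missing 600 bp of coding sequence. Set it aside and pick another colony.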